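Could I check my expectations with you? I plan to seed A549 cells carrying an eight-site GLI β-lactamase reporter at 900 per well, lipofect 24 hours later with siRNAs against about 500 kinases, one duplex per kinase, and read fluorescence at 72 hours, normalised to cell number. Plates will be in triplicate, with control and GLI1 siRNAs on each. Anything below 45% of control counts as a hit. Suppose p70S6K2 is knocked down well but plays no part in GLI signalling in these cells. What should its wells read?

I start with what this kind of reporter assay was built on: easily transfected cells that retain the substrate and have an active pathway driving the enzyme. A549 cells transfect well and have basal GLI activity, and the GLI1 siRNA on each plate will show whether there is enough signal to lose. Their efflux pumps can reduce dye retention, but that should affect control and test wells alike.

Could losing p70S6K2 lower the reading through translation or growth alone? It would have to more than halve the reporter per cell to score. With p70S6K1 still present and cell number accounted for, I would expect a modest shift at most.

I also wonder about the single duplex, since its seed sequence could repress unrelated transcripts, and triplicates would repeat that effect faithfully. Across 500 duplexes, some false hits are likely. For any one duplex, though, a drop exceeding 55% is the exception, and nothing here singles this one out.

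So I expect the p70S6K2 wells to read near 100% of control, roughly 80–120%, well clear of the 45% cutoff, while the GLI1 wells fall substantially. If they did score, I would try independent duplexes before believing it.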